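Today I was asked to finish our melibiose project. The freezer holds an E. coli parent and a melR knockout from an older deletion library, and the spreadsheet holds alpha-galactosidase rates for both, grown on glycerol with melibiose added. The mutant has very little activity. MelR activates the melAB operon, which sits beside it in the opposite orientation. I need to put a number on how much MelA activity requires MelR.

Rates like these come from a strain whose maker chose gene boundaries, designed primers to match, and replaced everything in between. The label records only the intended gene. If the replacement reached melA or its control region, I could see the same low activity whether MelR mattered or not. Repeats would agree, and I would hardly question an answer I expected. I do not yet know whether this strain has that flaw.

My first and most important job is therefore to find the construction primers and place their homology arms on the parent genome. If the records are lost, I will sequence both cassette junctions. Then I will check the interval against today's annotation on both strands, looking at coding sequences, ribosome binding sites, promoters and MelR binding sites.

If everything melAB needs is intact, I can keep the strain. Otherwise, I must describe the spreadsheet as a combined disruption that cannot measure regulation. Flipping out the cassette would leave the same DNA missing.

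In that case I will delete a smaller piece within melR, leave the intergenic region alone, and sequence the junctions. If I cannot tell where the control elements end, I will make one version starting just after the start codon and one starting deeper inside. Agreement would support regulation, while disagreement would suggest a local effect or leftover MelR function.

I will assay these with the parent, a melA knockout, a knockout of the co-regulated melB, and an unrelated knockout bearing the same cassette. My estimate will be (parent − clean ΔmelR) / (parent − ΔmelA). If background activity might differ without MelR, I will measure it in a double mutant.

Last, melR alone on a plasmid should rescue a clean deletion but not a broken target. The formula and rescue test rest on general genetic reasoning, so I will learn the size of any bias only by assaying old and new strains together.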